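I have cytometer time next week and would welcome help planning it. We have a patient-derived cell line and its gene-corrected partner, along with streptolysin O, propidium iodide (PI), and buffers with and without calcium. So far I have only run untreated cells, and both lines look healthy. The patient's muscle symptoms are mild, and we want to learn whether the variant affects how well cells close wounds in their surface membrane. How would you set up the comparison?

Most people would pick one dose, wait five minutes, and split the histogram at the trough. That catches severe defects, but yours may be partial. Slow cells can catch up, and those still leaking slightly appear as a brighter dim peak or a shoulder that passes for repaired.

Make three changes together:

1. Use a dose ladder, initially 50–300 ng/ml, bound for five minutes on ice.
2. Stop repair on ice after one to two minutes at 37 °C with calcium. Then give every tube five minutes in PI.
3. Fix your cutoff at the top edge of the living no-toxin population, about its 99th percentile, after checking each line.

If P percent exceed the cutoff with toxin and P₀ without, report 100 × (P − P₀)/(100 − P₀). The informative doses are those where corrected cells start to struggle. Include five-minute recoveries to explore delay, and calcium-free tubes to confirm comparable wounding.

Not every lab finds the same benefit, so compare both cutoffs yourself and image attached cells as well.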